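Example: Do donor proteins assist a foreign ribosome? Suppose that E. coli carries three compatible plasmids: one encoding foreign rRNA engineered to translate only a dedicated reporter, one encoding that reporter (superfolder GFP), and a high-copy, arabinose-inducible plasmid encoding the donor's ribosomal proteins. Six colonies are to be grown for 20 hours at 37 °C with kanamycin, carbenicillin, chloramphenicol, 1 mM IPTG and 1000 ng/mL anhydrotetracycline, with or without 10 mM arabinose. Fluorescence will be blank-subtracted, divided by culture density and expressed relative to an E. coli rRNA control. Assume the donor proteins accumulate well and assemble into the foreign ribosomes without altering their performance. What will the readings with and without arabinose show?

Since the donor proteins leave ribosome performance unchanged, we might expect identical readings. However, fluorescence also depends on how many foreign ribosomes each cell builds and how well it supplies them.

Could making the donor proteins draw off enough resources to matter? Weak expression would cost little, but here a high-copy plasmid is strongly induced for 20 hours, in cells already making extra rRNA and GFP. Although the reporter has dedicated ribosomes, it shares RNA polymerase, charged tRNAs, translation factors and energy with everything else. Only the arabinose cultures bear this added load.

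Dividing by density corrects for cell number but leaves any change in output per cell. The E. coli rRNA control would roughly cancel the burden only if it expressed the same proteins under matching induction, which is not specified. Inducing an unrelated protein to a similar level would help measure that cost.

Fluorescence per unit density will therefore probably be lower with arabinose, even though each foreign ribosome is just as capable as before.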